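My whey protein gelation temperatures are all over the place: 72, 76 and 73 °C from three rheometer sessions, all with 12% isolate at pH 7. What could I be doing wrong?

My best bet is that sample preparation or the true sample temperature differs between sessions. A degree or so is ordinary scatter, so 72 and 73 °C agree, and I'd look first at what changed on the 76 °C day.

Before running anything, reanalyse all three curves with one definition, such as G′ passing 1 Pa or another threshold clearly above the noise. The crossover of G′ and G″ is unreliable when the starting solution is this thin. If the gap survives, work through these:

1. The solutions may differ. Small changes in salt, especially calcium, or pH shift aggregation considerably. Use one powder lot and deionised water, stir for two hours, and hydrate overnight at 4 °C. Adjust to pH 7.00 at room temperature afterwards, without overshooting, since correcting back adds salt.
2. The sample may lag behind the displayed temperature. Keep the geometry and gap fixed, use a hood, equilibrate for five minutes at 25 °C, and always ramp at 1 °C/min. Faster ramps give higher apparent gel points.
3. The edge may be drying, which mimics early gelation and could make 76 °C your best run. Cover it with light mineral oil and look for a crust afterwards.
4. The measurement may disturb or miss the young gel. Use 1 Hz and 0.5 to 1% strain with a large plate or concentric cylinder, and spin out bubbles before loading.

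To separate these quickly, run three fresh loadings from one solution in a day. If they agree within about a degree, compare separately prepared solutions next. If they scatter, concentrate on loading, sealing and temperature, checking the last with a fine thermocouple in a dummy sample.

Should the onset remain erratic, hold at 80 °C and compare gel time and G′ after 30 minutes. With little salt, 12% isolate is fairly near its minimum gelling concentration, so a fixed 50 mM NaCl can also help if your study allows it.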